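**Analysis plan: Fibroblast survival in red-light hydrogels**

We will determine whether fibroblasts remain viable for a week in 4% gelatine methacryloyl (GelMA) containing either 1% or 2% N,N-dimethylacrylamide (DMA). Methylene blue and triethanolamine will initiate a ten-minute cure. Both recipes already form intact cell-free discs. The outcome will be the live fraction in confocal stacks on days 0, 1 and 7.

Conventional handling relies on quick bench curing and warm rinses, but this heats cells while most DMA may remain unpolymerised. Because its toxicity is strongly temperature dependent, our primary analysis will use discs cured and washed at 4 °C. These will reach 37 °C only after two ten-minute washes and fresh medium.

As evidence for this protection is sparse, we will compare each recipe with room-temperature controls at every time point. Pre-cure chilling can stiffen GelMA, so we will hold its duration constant and report measured stiffness beside viability for all groups.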